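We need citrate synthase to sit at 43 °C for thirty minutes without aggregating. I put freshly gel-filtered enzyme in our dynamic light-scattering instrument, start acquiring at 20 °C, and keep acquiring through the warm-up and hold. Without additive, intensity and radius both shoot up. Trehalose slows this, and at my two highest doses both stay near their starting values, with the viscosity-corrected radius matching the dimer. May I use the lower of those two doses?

Your recording starts on intact dimer before any heat is applied, so you have watched the whole stress. Yes, use the lower dose.

A level trace misleads when damage precedes the measurement, as with a sample frozen and thawed before it reaches the instrument. Much of the protein may then be sitting in aggregates that no longer grow, and recovery has to be measured by centrifugation. Your experiment has no such unobserved interval. Large aggregates scatter so strongly that their formation would have lifted the signal above the dimer baseline, just as it did in your control.

Carry on with the ordinary analysis. Subtract the matching trehalose blank, plot intensity relative to its 20 °C value, and keep correcting radii for viscosity at each temperature. Repeat the chosen dose alongside an untreated control for the full thirty minutes, at your working enzyme concentration. If it stays at baseline, adopt it. You do not need a sedimentation series to interpret these traces. If the later work depends on catalysis, run an activity assay too.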